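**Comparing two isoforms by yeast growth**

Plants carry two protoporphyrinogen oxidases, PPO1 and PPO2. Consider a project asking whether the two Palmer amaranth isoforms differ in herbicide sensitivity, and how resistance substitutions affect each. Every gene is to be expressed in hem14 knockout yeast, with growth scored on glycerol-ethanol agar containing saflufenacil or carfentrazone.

A single plate pH can conceal differences. With Bassia scoparia PPO1, saflufenacil inhibits yeast better at pH 3 and carfentrazone at pH 6. Will amaranth enzymes follow suit? Probably, so calibrate each isoform at both values. Spot wild type, a known resistant variant and an empty-vector strain on agar containing 0, 5, 20, 100 and 500 µM herbicide, with DMSO matched. Only complemented strains should grow untreated. For each herbicide, adopt the pH and lowest dose that stop wild type but spare the variant, and compare isoforms on matching plates. Where wild type persists, use purified enzymes.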